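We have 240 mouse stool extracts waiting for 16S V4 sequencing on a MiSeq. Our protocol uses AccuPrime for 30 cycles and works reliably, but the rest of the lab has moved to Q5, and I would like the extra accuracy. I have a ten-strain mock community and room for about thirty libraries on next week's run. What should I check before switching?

Most people would compare mismatch rates and take the lower one. That will probably favour Q5, but denoising shrinks base errors about tenfold, leaving little difference. Meanwhile, Q5 may make close to ten times as many chimeras, which arise when unfinished products prime on related genes and which often evade filtering. Evidence for that gap is limited and tied to particular buffers and programmes, so use your spare libraries to measure it.

Run both enzymes on the mock and three stool extracts at 22, 26 and 30 cycles, giving 24 libraries. From the mock references, build every possible two-parent chimera. Count mock reads lying at least three bases nearer a chimera than any reference, divide by total reads and multiply by 100. This is your main comparison.

Next, score base errors in the other reads before and after denoising, and see what share of the counted chimeras your pipeline finds.

Keep AccuPrime unless Q5 holds up on chimeras, denoised errors and yield. Take the lowest cycle number that supplies enough library, and reset your quality baseline if anything changes.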